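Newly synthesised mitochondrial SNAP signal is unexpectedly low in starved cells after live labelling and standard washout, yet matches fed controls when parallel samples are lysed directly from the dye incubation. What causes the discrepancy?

My best bet is that starved cells make a normal amount but lose labelled reporter during the warm washout, which direct lysis skips. There are three causes to separate.

1. Labelled reporter is lost during washout. Starvation can induce mitophagy, delivering reporter to lysosomes, where it is degraded and acid can quench dyes such as Oregon Green. Where turnover is fast, even 30 to 60 minutes at 37°C can matter, and identical timing won't correct for different rates of loss.
2. Live labelling is incomplete, but carried-over dye finishes the reaction in a mild lysis buffer. Starvation can alter dye uptake, efflux or, for cationic dyes, accumulation driven by membrane potential. Label both groups in the same medium, and increase concentration and time until both plateau.
3. Fed cells retain more unreacted dye. This inflates their signal by imaging or flow, but disappears on a gel, where free dye separates from the reporter. Use less dye or a lower-background substrate, and include reporter-negative cells in both conditions.

The rate of loss depends on the cells and reporter, so check yours. Wash two or three times in cold buffer and read immediately, with a freshly blocked control for leftover dye. Return aliquots to 37°C with vehicle or bafilomycin A1 (100 nM) and read at 30, 60 and 120 minutes, subtracting time-matched reporter-negative backgrounds. A gap that opens with time and shrinks with bafilomycin indicates lysosomal clearance, though rescue may be partial. Also try MG132 for an outer membrane reporter.

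If that doesn't settle it, lyse fed and starved cells straight from the dye, with and without excess nonfluorescent SNAP blocker (about 20 to 50 µM) already in the buffer. Lyse a third pair with blocker after the normal washout. Scan the gel for fluorescence, then blot for total SNAP.

If adding blocker reveals the deficit, the apparent match came from labelling after lysis. If the blocked samples match initially and diverge after washout, labelled protein is being lost. If all three pairs match, look at acid quenching (which lysis reverses), free dye or the live measurement itself, especially a mitochondrial mask based on a potential-sensitive stain. Check localisation too, since whole-cell lysates count unimported reporter.

For now, don't interpret the low live signal as reduced synthesis. Estimate synthesis from the immediate reading, and treat any warm rest as a degradation chase. If live labelling won't saturate, block and chase in cells, then deliberately label to completion in lysate.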